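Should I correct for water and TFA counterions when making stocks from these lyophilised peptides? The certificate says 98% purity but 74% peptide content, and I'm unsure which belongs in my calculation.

Yes, correct for them, using the 74% peptide content. The two figures describe different things. Content is the fraction of the powder's weight that is peptide, with the remainder mostly counterions and water. Purity is the share of that peptide material that is the right product, estimated from HPLC peak area. A content of 74% is normal for a TFA salt.

Strictly, both belong in the calculation, so the mass of target peptide is the weighed mass × 0.74 × 0.98. Each 1.00 mg of powder therefore contains 0.725 mg. For a molecular weight of 2,000, that is 0.363 µmol, and you would add 363 µL to make a 1 mM stock. Omitting purity costs only 2%, whereas omitting content leaves the stock 26% below its intended concentration.

A few details will keep the calculation right:

- Use the molecular weight of the free peptide. The content figure already accounts for TFA and water, so using the salt's weight would correct twice.
- Check whether the vial was filled by gross or net weight. If the label says 1 mg net peptide and you dissolve the whole vial, the content correction has already been made.
- Use each lot's own certificate, because content varies with sequence and batch.
- Let vials reach room temperature before opening, and weigh quickly, because the powder absorbs moisture. Below a milligram or two, dissolving a whole vial of known fill is usually more reliable than weighing.

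If the peptide contains Trp or Tyr, you can check the stock by absorbance at 280 nm, using 5,500 per Trp and 1,490 per Tyr as the molar extinction coefficients for a 1 cm path. Otherwise, amino acid analysis is the best check when accuracy really matters. For routine work, the certificate is enough. Freeze single-use aliquots in low-bind tubes, and note on the label that the concentration is corrected so nobody does it again.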